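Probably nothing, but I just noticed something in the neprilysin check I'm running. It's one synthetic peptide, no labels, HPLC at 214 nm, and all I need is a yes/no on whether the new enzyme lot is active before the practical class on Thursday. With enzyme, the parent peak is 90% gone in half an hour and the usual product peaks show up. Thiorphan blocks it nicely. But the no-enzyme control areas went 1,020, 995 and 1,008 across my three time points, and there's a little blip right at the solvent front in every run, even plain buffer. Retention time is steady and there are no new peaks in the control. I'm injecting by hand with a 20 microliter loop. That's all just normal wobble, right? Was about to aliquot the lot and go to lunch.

Yes, that's all normal. Your control areas vary by about 1.2%, which is good for manual injection, and there's no steady decline or new peak to suggest degradation. The blip at the solvent front is the usual disturbance from injecting buffer that differs from the mobile phase, which is why it appears in the blank too.

With 90% of the parent gone, the expected products and inhibition by thiorphan, you have a clear yes: the lot is active, and nothing needs repeating.

Make single-use aliquots on ice, including a couple of spares for Thursday, store them as the supplier recommends and enjoy your lunch.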